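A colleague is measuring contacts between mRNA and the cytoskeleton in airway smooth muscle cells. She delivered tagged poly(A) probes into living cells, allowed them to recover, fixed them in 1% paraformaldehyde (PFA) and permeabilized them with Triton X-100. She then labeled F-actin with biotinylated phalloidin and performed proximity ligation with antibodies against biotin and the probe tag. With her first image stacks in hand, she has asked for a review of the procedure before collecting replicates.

Probes delivered to living cells have finished hybridizing before fixation, so the fixative can be chosen for the protein partner. When that partner is vimentin, PFA can undercount contacts despite normal staining, and methanol followed by acetone is the better starting point. Her partner, however, is F-actin detected through phalloidin. Methanol disrupts phalloidin binding, so PFA is the right choice and she should carry on as follows.

1. Return the cells to growth medium for 15 minutes after delivering the probes.
2. Fix them for 10 minutes in 1% PFA in PBS.
3. Permeabilize them for 5 minutes in 0.2% Triton X-100, then wash, block and apply the phalloidin as before.
4. Titrate the antibodies on the ligation readout, beginning two- to twentyfold more dilute than for immunofluorescence. Carry out ligation and amplification according to the kit instructions.
5. Process cells given untagged probes in parallel. No more than about 0.2% of their probe volume should overlap ligation signal.
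6. Include cells treated with an actin-depolymerizing drug, and confirm that the filaments have been disrupted. The signal should almost disappear.
7. Acquire stacks through whole cells, checking that the RNA signal and actin structure are well preserved. About 30 cells per condition, with an independent repeat, is a reasonable plan.
8. Calculate ligation frequency as the number of puncta divided by RNA probe volume. Calculate percentage overlap as 100 times the probe volume overlapping ligation signal, divided by total probe volume.

For F-actin, an overlap of roughly 20–70% is a useful guide, although smooth muscle may differ from fibroblasts and epithelial cells. She should present her values as relative measures, because labeling is deliberately incomplete. They do not give the absolute fraction of mRNA bound to actin. If the controls behave, she can collect the replicates with her fixation unchanged.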